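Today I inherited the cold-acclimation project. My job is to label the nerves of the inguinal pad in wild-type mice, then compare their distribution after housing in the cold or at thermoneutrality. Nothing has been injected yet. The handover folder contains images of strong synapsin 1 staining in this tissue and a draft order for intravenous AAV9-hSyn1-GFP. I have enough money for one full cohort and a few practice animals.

The synapsin pictures make that order tempting, but they only tell me about the native gene. A short promoter fragment in a virus need not behave the same way. By this route, hSyn1 can leave both the tyrosine hydroxylase (TH) and CGRP fibres dark, so I would be comparing a small, unrepresentative remainder. I could not count on anti-GFP to bring the others back.

What I need first is coverage. CAG would reach both populations, but glowing fat cells would dominate the images. EF1α reaches both with less of that glare, so I will change the order to AAV9-EF1α-GFP. Each mouse gets 1e12 vector genomes retro-orbitally, followed by a four-week wait. I will assign fibre classes with TH and CGRP antibodies and trace only stretches clear of fluorescent cells.

Not every lab sees the same pattern, so the practice animals will be my check, with a saline mouse for autofluorescence. I will score GFP in each class within bundles, along vessels and among adipocytes. If either class is absent, I will revisit the promoter or capsid before committing the cohort.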